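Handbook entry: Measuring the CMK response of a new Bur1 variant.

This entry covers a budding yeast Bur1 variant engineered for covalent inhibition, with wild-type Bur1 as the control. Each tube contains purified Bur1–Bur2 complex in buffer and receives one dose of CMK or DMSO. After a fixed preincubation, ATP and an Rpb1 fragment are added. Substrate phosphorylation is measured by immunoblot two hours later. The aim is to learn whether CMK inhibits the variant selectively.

A late reading can mislead with living yeast in liquid, where phosphorylation may rebound within about one cell cycle, probably as cells make fresh kinase and free drug dwindles. Such work calls for dilute spots on 10 µM CMK agar, a 15-minute blot, or redosing every 20–30 minutes. Reports of that rebound are mixed, so check for it if you move into cells.

These tubes hold purified enzyme, and nothing can replace a covalently inactivated molecule. Run the ordinary single-dose endpoint assay.

1. Use equal enzyme amounts and equal DMSO concentrations, so that differences reflect the inhibitor.
2. Keep the preincubation identical across tubes, because covalent inhibition builds with time.
3. Confirm that the uninhibited reaction and the blot signal are in their linear ranges, since saturation conceals partial inhibition.
4. Subtract a no-enzyme blank and divide each CMK signal by that enzyme's DMSO signal, because the mutations may change baseline activity.
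5. Accept the two-hour reading. Selectivity means that the variant loses activity at a dose that spares the wild type.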